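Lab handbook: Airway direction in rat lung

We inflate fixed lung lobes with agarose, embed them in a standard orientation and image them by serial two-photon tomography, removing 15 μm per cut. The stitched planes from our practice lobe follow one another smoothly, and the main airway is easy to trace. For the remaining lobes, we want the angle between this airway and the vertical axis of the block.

Every slice through a sphere has the same lateral centre, so spheres reveal whether planes have moved. Smooth stacks can drift a few hundred microns, often along one axis, and 2 μm per cut tilts a vertical airway nearly 8°. Aligning on the airway would also erase its real slope.

1. Embed each lobe among fluorescent agarose beads about 90 μm wide, so each spans several cuts. Aim for a few hundred per plane, since sparse beads reduce accuracy.
2. Fit each bead's centre and uncertainty σ, rejecting poor fits because they mislead the alignment.
3. Match nearest neighbours across consecutive planes. Keep beads present in at least two physical sections, since only these record movement.
4. Find all offsets d together by minimising Σ[(x_bi − x_bj) − (d_i − d_j)]²/(σ_bi² + σ_bj²) over beads b shared by planes i and j. Fix one offset at zero, because only differences are measured. Repeat for y.
5. Subtract the offsets before tracing, and confirm that held-out beads stand upright. The quoted drift comes from one instrument, so plot ours against depth.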